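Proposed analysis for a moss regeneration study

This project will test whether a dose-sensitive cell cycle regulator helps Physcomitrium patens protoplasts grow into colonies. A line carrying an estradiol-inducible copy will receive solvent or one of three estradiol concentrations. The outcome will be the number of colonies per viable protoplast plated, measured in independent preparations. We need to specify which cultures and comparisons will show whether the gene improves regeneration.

The parental wild type will receive every treatment given to the line, including solvent alone, with matched density, solvent concentration and timing. At each dose, the primary estimate will be the line's colony frequency minus that of wild type, with a confidence interval calculated across preparations.

Comparing induced and solvent cultures alone would conceal any benefit already present without inducer. Arabidopsis XVE-YUC1 protoplasts show such a benefit, forming callus more often than wild type when uninduced. Whether this moss line does anything similar has to be checked.

We will therefore examine the solvent cultures first, measuring both regeneration and transcript with transgene-specific primers. Altered regeneration with transcript would fit a leak and prompt confirmation in an independent line. Altered regeneration without transcript would suggest another line effect or a leak below detection.

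Induced versus solvent will be accepted as a test of the gene if the uninduced line matches wild type in expression and regeneration, and estradiol leaves wild type unaffected. Otherwise, conclusions will rest on identically treated wild type at every dose.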